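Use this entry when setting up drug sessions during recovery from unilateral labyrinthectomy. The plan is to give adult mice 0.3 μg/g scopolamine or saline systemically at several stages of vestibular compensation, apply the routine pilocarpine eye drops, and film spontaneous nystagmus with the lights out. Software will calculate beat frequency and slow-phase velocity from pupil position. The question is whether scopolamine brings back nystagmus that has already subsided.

The detail to notice is that a muscarinic antagonist will be active while the pupil is tracked in darkness. Practical experience, as yet without systematic confirmation, is that pilocarpine alone then fails to prevent excessive dilation. Beats that fall in lost frames go uncounted, which could hide a return of nystagmus.

**Possible cause.** Scopolamine blocks the iris receptors on which pilocarpine acts. This could be responsible, but so could an inadequate pilocarpine dose or schedule. Delaying the recording is impractical, as dilation lasts at least 90 minutes even in a lit room.

**Remedy.** Supplement the pilocarpine with topical brimonidine 0.2%/timolol 0.5%. Adult mice can be tracked in darkness with this combination after saline or 0.3 μg/g scopolamine. Give it to both groups at every stage of recovery, so that a change in drops cannot pass for an effect of drug or time.

**Checks.** There is no settled volume or timing, so begin with a few scopolamine-treated mice. Apply the routine pilocarpine and only as much brimonidine/timolol as covers the eye. Record a full dark session, looking for a small pupil and few missing frames through the final minutes. Track body temperature and alertness, because the drops can reach the rest of the body. On a separate day, repeat the session in those mice with scopolamine and pilocarpine only.

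It is also uncertain whether the drops alter vestibular responses. Measure vestibulo-ocular reflex gain under each regimen in a few saline controls whose responses are stable. Balance the order over separate days, since a second test in the same session reads about a tenth lower.

**Action.** If pilocarpine alone tracks well for the entire scopolamine session, retain it for all mice. If the combination brings down control gain, temperature or alertness, change the dose and rerun the pilot. Otherwise, adopt the combination for every animal and time point.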